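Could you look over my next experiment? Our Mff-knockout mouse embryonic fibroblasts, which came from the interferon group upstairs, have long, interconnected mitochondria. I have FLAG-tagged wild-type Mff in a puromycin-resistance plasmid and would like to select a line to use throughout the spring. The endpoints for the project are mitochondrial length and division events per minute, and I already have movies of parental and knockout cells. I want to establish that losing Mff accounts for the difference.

Go ahead with the stable wild-type line. Such lines can mislead when the aim is to restore MAVS-dependent IFN-β induction, because Mff can become heavily phosphorylated at an AMPK site that inhibits its signaling role. That work needs transient expression or S146A, together with a phosphorylation check. Your endpoints both concern fission, which phosphorylated Mff supports, so ordinary complementation will answer your question.

1. Run a puromycin kill curve on the knockout, and choose the lowest dose that clears untransfected cells within a few days.
2. Transfect one culture with the Mff plasmid and another with an equal amount of empty vector. About 1.25 µg per well of a six-well plate is a reasonable start. Make a parental vector pool too, so that all three share the same handling.
3. Select for roughly ten days, expand the survivors and freeze early passages. Pools make you less dependent on the quirks of one clone.
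4. Blot for Mff and stain for FLAG to confirm expression and mitochondrial localization. Aim for a level near the parental one, since a large excess can fragment the network beyond normal.
5. Image all three pools at matched density, with the same medium, temperature, mitochondrial label and frame rate. Keep illumination low, because light damage also fragments mitochondria.
6. Score length and division events with the sample names hidden. Normalize event counts to the amount of mitochondrial network in view, and repeat on independent days.
7. Recheck expression periodically through the spring, and thaw a fresh vial if it drifts.

If the add-back moves both measurements toward parental values while the vector knockout stays elongated, you can attribute the fission defect to loss of Mff.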